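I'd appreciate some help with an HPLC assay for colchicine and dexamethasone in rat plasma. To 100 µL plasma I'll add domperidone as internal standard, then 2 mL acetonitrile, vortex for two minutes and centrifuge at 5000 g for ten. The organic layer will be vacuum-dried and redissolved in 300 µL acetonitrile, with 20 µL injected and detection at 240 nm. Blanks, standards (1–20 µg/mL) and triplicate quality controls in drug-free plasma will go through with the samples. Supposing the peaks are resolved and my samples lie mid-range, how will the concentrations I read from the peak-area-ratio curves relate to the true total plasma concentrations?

Your readings should be good estimates of the true total plasma concentrations. Twenty volumes of acetonitrile will precipitate the proteins and release bound drug, so you measure bound and free drug together.

What could undo that is loss during preparation. Some drug may stay in the pellet or fail to redissolve, and domperidone is chemically different enough that it may not track either analyte exactly. For this to bias the result, though, recovery relative to domperidone would have to differ between samples and standards. Your standards are made in plasma and go through the same steps, so any consistent loss is built into the calibration slope. The same applies to the threefold dilution on redissolving, while the area ratio corrects for variations in transfer and injection volume. With resolved peaks and mid-range samples, there is little room for interference or extrapolation error.

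The straightforward reading holds. With quality controls within the usual 15% of nominal, you can report the values directly as total plasma concentrations, with no correction for recovery or dilution.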